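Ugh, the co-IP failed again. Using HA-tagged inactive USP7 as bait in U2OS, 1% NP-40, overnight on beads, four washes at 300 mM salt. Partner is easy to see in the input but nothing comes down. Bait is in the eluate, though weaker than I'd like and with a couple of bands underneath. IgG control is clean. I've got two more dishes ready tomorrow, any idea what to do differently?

My best bet is that the 300 mM washes are stripping the partner. The lower bands suggest some bait degradation too, unless they're antibody chains at 50 and 25 kDa.

1. Lyse the first dish in 150 mM NaCl and 0.5% NP-40 with fresh protease inhibitors, keeping everything cold.
2. Bind for two hours, wash three times quickly at 150 mM with 0.1% NP-40, and elute in hot SDS buffer.
3. Crosslink the second dish before lysis to catch transient binding (1 mM DSP in PBS, 30 minutes, then quench with 20 mM Tris). Process identically and elute with DTT.

Save the pellet and flow-through to check bait extraction and capture, and blot for endogenous MDM2 or p53 as a positive control. If both dishes fail, try pulling on the partner.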